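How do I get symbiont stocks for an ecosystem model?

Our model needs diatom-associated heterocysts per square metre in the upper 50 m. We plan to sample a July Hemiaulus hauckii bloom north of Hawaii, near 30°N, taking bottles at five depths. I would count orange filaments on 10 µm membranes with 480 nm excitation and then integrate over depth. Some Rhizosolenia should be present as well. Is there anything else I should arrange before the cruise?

Arrange to examine live cells at sea, because your integral could miss most of the stock. In these blooms, the Hemiaulus symbiont can fluoresce red and be invisible on filters, even when nearly all hosts contain it. The observations are informal and the reason for the colour is unknown. Your filters will serve for the orange Richelia in Rhizosolenia, but seeing those does not validate a Hemiaulus zero.

1. Collect live cells with a vertical tow of a 35 µm net through the upper 50 m.
2. Split the fresh catch. Score about 30–50 cells from several chains in each of three preparations: on your membrane, intact on glass and crushed on glass. Try green excitation on the membrane too, if you have it.
3. Take most care over the crushing, since most intact cells conceal the red form even on glass. Press slightly, tease the contents apart, and use transmitted light and epifluorescence that passes red. Accept trichomes with heterocysts in any colour, and call a cell negative only once its contents are dispersed.
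4. Record the fraction of hosts occupied and the mean heterocysts per occupied host.
5. Count hosts separately at each depth. Settling 50 ml of formalin-preserved bottle water for an inverted microscope is a workable recipe.
6. Check that prevalence and heterocysts per host are similar across depths, for example by crushing live cells from each bottle. The tow cannot resolve depth.
7. If they are similar, try heterocysts per litre = hosts per litre × prevalence × mean heterocysts per positive host, using your own ratios. Multiply by 1,000 and integrate over depth in metres.

If crushing shows nothing extra, integrate your filter counts, and report empty samples as "none detected" with the number scored. If it shows missed symbionts, give the modellers the calculated stock as an estimate that assumes net-caught cells represent the bottle samples.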